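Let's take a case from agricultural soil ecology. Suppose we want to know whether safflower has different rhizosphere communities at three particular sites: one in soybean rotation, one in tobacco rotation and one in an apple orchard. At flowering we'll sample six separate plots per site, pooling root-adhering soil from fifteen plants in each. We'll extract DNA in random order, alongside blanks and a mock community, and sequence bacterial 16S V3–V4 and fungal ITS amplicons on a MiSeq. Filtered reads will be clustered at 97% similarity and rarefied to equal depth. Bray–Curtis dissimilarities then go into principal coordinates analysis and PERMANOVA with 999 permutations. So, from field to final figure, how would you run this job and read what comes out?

Let's start with what this workflow assumes: extractable, mostly microbial DNA, as in ordinary soil. Does safflower rhizosphere qualify? Root fragments contribute chloroplast, mitochondrial and plant ITS sequences, but these would have to swamp the libraries to matter. In soil shaken or washed from roots they are usually a minority that we can filter out.

PERMANOVA also responds to unequal spread, and orchard plots might be patchier. However, our balanced design makes it fairly robust, and pooling fifteen plants dampens patchiness. Differences between these soils will probably far exceed those between plots.

So we run it as planned. We collect adhering soil consistently with clean tools, remove roots, freeze promptly and extract with bead beating and inhibitor removal. We check the blanks and mock, trim primers, merge reads, remove chimeras and plant sequences, then cluster and rarefy each marker separately. For each marker, we plot all eighteen samples with the variance explained on each axis, and report PERMANOVA R² and p, whose floor is 0.001, alongside a dispersion test and corrected pairwise comparisons.

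We expect separated clusters, which with a significant test mean that safflower rhizosphere communities differ among these three sites. Concentric clouds of different sizes would instead indicate unequal variability. We cannot credit cropping history specifically, since each history occurs at one site.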